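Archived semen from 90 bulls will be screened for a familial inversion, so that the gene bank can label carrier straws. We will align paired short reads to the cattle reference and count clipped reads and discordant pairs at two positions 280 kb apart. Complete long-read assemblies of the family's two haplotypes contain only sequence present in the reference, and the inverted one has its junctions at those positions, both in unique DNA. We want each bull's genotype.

We will genotype directly from reads supporting the inverted and normal junctions at each end. Clipping can mark an intact site in cattle when an allele contains DNA that the reference lacks, forcing its reads to align elsewhere. Here, the assemblies show that neither haplotype has such DNA and that both positions are real breakpoints. Clipped reads and same-orientation pairs joining the positions therefore count as inversion evidence. Bulls with both junction types will be labelled heterozygous, those with only inverted junctions homozygous, and those with only normal junctions noncarriers.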